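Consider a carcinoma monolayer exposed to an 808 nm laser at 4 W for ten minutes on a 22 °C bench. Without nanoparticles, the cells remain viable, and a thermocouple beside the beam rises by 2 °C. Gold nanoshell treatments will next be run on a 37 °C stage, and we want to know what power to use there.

The thermocouple reports bulk medium, whereas survival depends on the illuminated cells. Suppose their temperature is T = T₀ + kP, where T₀ is the starting temperature, P is power and k is unknown. If damage begins at Td, then:

Pmax = (Td − T₀)/k

Taking a ratio eliminates k:

Pmax(37)/Pmax(22) = (Td − 37)/(Td − 22)

For Td between 41 and 45 °C, this is roughly one fifth to one third. Expect 4 W to be harmful, with the limit perhaps near 1 W. A thermal dose calculated at 39 °C misses this because it assumes the probe measures k. Local heating is an unproven explanation, so the limit must be measured.

Begin beneath the predicted range, at a tenth of the old power. Expose particle-free cells at 37 °C in the final setup to 0, 0.4, 0.8, 1.2, 1.6 and 2 W. After 24 hours, divide blank-corrected metabolic signals by the 0 W value, count cells and stain for death. Work below the first decline, requiring 90% viability across three experiments.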